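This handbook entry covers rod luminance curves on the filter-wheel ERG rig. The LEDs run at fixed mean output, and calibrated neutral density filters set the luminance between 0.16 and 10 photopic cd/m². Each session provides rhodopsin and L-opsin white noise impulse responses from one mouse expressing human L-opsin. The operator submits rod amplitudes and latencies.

Most people start with automatic peak picking, which can mislabel an inverted peak as the rod trough.

1. Inspect polarity first, because at about 2.5 to 10 cd/m² the rhodopsin trace can mirror the cone response at almost equal size.
2. Compute signed correlations with the dimmest rod trace and the same filter's negated L-opsin trace, because r² conceals direction.
3. Submit measurements only for rod-shaped levels. File inverted traces separately and unchanged, since they would corrupt the curves.
4. Verify the range on this rig, because laboratories' findings vary.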